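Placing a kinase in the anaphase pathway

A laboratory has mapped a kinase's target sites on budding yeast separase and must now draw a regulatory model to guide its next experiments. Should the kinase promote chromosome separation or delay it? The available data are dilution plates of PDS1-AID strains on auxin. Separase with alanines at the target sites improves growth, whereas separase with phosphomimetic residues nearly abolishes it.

Most workers would draw an inhibitory arrow, reasoning that securin loss weakens separase and the phosphomimetic weakens it further. However, incomplete securin depletion can leave separase overactive, which reverses the arrow. Before building the model, compare the degron strain carrying centromeric wild-type ESP1 with an empty-vector control on auxin. If additional separase impairs growth, the phosphomimetic is the more active form, the alanine mutant is the less active, and the kinase is provisionally an activator. Rescue invalidates this inference, while no effect leaves the arrow undecided. Substitutions only approximate phosphorylation, so test the kinase directly afterwards.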